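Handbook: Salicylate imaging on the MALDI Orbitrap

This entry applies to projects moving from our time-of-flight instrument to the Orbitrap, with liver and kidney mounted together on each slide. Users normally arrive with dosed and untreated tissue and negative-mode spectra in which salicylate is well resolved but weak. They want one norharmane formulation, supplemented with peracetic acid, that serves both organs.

Test 2, 3.5, 5 and 7 mM peracetic acid against plain matrix, and look at the crystals on both organs before choosing. The coating forms before the slide enters the source, so a different analyzer does not remove the need for this check.

1. **Spot untreated sections of each organ with equal droplets of 1 mM salicylate, in triplicate, and let them dry.** Equal loading makes intensities comparable. Bare slides do not reproduce crystallization on tissue.
2. **Make the five solutions with 10 mg/mL norharmane in 70% acetonitrile and 0.1% trifluoroacetic acid.** Keep the increments small. Expect little from 1 mM, a benefit near 5 mM and a net loss at 10 mM, so a series such as 0.6, 2.5, 10 and 40 mM may miss the peak. For another matrix strength, also include additive in mM = 0.5 × matrix in mg/mL, an untested scaling.
3. **Apply 20 passes at 70 °C, 0.1 mL/min, 1000 mm/min and 2 mm spacing.** Changing deposition may move the optimum.
4. **Divide each mean droplet intensity at m/z 137.02 by the same organ's plain control.** Leave internal-standard normalization off, since it hides shared enhancement. Record m/z 154.97 and 248.96 to follow background.
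5. **View the tissue by polarized light or electron microscopy.** Fine, even crystals go with stronger signal. Coarse patches suggest too much additive.
6. **Adopt a level that coats evenly and improves both organs beyond replicate scatter.** Resolve ties downward, because overshooting costs more than falling short.
7. **Validate on real samples.** Check dosed sections for spreading, confirm identity by fragmentation of 137.02 to 93.03, and require blank undosed sections. Rising 93.03 in full scans warns of degradation.
8. **For quantification, co-spray deuterated salicylate and calibrate each organ separately.** Tissues suppress ions differently.

The starting value rests on limited evidence from one spray recipe. Repeat these steps whenever the matrix, sprayer or analyte changes.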